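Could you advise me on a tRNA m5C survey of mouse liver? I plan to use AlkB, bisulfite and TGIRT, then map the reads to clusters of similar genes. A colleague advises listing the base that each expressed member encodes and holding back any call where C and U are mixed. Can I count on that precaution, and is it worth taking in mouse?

Yes, take it. It identifies every site where misread U members could pass for m5C, because that artefact cannot arise when all expressed members encode C. It won't tell you whether a mixed site is methylated. Zebrafish TGIRT libraries show misreading around position 20, probably from modified uridine. The effect isn't established in mouse, but checking costs little.

Make the list first. At mixed sites, especially position 20, withhold both the call and any division by the share of C members, which would magnify false signal.

Split your liver RNA into untreated, AlkB-only and AlkB-plus-bisulfite libraries. Try grouping reads by differences that survive conversion, never by the queried base or other C/T differences, and count Cs in each group.

If U members read as C without bisulfite and only they show C afterwards, report an artefact. If C members retain C while neighbouring cytosines convert, check for leftover m3C and validate independently. If the members cannot be separated, report unresolved C retention.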